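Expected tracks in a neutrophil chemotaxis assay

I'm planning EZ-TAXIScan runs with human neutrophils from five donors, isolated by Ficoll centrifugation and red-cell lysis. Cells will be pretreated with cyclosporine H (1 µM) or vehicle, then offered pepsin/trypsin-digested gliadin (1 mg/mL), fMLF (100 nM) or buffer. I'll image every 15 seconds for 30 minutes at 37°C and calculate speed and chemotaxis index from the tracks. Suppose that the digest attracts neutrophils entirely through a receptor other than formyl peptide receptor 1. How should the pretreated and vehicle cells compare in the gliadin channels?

I start from what cyclosporine H does: it occupies formyl peptide receptor 1 (FPR1) and prevents its activation. If the digest works entirely through another receptor, a difference would require the drug to affect either that receptor or the machinery of movement.

Could it slow the cells generally? I might worry about calcineurin with cyclosporine A, but cyclosporine H has very little of that cyclophilin-dependent activity. At 1 µM it is reasonably selective for FPR1, and substantial effects on other receptors, including FPR2, generally need higher concentrations. With the solvent matched, I would not expect an appreciable loss of motility.

I also wonder whether cells damaged during isolation and red-cell lysis could release mitochondrial formyl peptides, giving the vehicle cells some extra FPR1 stimulation. To matter, enough would have to survive washing to alter migration up a separate gradient. That seems unlikely in a healthy preparation, and both arms share the same isolation.

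Finally, I need to know that the blockade lasts, because unchanged tracks would also result from an ineffective drug. The antagonist is reversible, so I would keep it in the chamber medium. The fMLF channels test this directly. Inhibition may be incomplete near the 100 nM source, where competition is strongest, but it should be evident.

I therefore expect pretreated and vehicle cells to migrate towards gliadin with essentially the same speed and chemotaxis index within each donor, both clearly exceeding buffer. Towards fMLF, pretreated cells should show markedly less directed migration than vehicle cells. That contrast would support the reading that the digest's attraction does not require FPR1, though it would not identify the receptor responsible.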